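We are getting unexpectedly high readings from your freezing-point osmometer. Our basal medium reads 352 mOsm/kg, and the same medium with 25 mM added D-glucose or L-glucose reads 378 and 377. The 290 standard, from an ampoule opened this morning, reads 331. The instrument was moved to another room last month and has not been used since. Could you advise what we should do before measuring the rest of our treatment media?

Please recalibrate before measuring anything else. Your fresh standard reads 41 mOsm/kg high, which points to the instrument, most likely a calibration shift after the move and idle period. Residue on the probe is the next possibility. Your glucose additions give the expected rise of about 25 mOsm/kg, so those media appear well matched.

1. Place the instrument on a level surface away from drafts, sunlight and vibration, and let it warm up fully.
2. Clean the probe and cooling chamber as the manual describes, and check that the probe is straight and centered.
3. Run purified water several times in fresh tubes at the specified volume. Falling readings suggest residue, while a steady offset suggests calibration.
4. Calibrate with fresh standards at the points specified for your model, spanning your samples.
5. Measure a newly opened 290 standard in triplicate, since opened ampoules concentrate by evaporation. It should meet your model's tolerance, typically a few mOsm/kg.
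6. Remeasure these three media, then the rest, keeping samples capped and rechecking the standard at the end.

We would expect roughly 310 for the basal medium and 335 with glucose, but please do not simply subtract 41, as the error may vary with concentration. If calibration fails or readings remain scattered, send us the serial number and readings, as the probe may need servicing.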